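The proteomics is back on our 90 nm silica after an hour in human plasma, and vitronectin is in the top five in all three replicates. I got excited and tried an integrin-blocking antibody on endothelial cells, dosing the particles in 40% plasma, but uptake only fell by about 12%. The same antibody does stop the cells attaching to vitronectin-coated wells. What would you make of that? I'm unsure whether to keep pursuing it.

The likeliest reading is that vitronectin is on your particles but largely hidden in plasma, so the integrin you blocked isn't their main way into these cells. Proteomics measures abundance, which says little about whether a receptor can reach the protein, and 12% may be within your experimental scatter. I'd give it one more week, with these possibilities in mind.

- The binding site may be buried or covered. Staining washed particles in buffer can overstate access tenfold or more, probably because loosely bound proteins screen the surface in plasma. To see whether that holds for vitronectin, titrate a fluorescent antibody or, better, recombinant αvβ3 in both buffer and 40% vitronectin-depleted plasma. Confirm depletion, since free vitronectin competes. Read unwashed on a cytometer, at a fixed particle concentration high enough that each event sums many. If signal drops, wash plasma-exposed particles and label in buffer to exclude protein loss, and label before adding plasma to exclude optical interference. If the proteomics used a different plasma concentration, confirm by western blot that vitronectin is still enriched at 40%.
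- Other routes may compensate. Endothelial cells can use both αvβ3 and αvβ5, so if your antibody blocks only one, try cilengitide at 1 to 10 µM against an inactive control peptide. Watch for detachment, which distorts uptake measurements.
- The block may be weaker during dosing. Preventing attachment doesn't prove that the antibody keeps up with recycling receptors in plasma. Preincubate for 30 minutes at 10 to 20 µg/mL, keep it present and shorten uptake to an hour, with an isotype control.
- Particles stuck to the cell surface may hide a real fall in internalisation. A few confocal stacks will tell you whether you need to quench or exclude that signal.

The most decisive experiment is to compare particles coated in vitronectin-depleted plasma, mock-depleted plasma and depleted plasma with vitronectin added back, each with and without the blocker. Dose in the matching plasma, or the particles may simply pick vitronectin up again. Include particles coated with pure vitronectin in serum-free medium to show that you can detect and block this route. Check your anticoagulant too, because EDTA and citrate bind the cations integrins need, whereas hirudin avoids that problem.

If depletion lowers uptake and adding it back restores it, keep going. If neither matters and the positive control works, I'd move on to scavenger and lipoprotein receptors, guided by whichever other proteomics hits stay accessible in plasma.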